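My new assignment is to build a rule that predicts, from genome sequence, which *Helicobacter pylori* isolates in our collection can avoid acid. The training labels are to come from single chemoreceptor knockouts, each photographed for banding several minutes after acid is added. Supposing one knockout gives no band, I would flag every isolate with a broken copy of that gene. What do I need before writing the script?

I need better labels first. TlpB knockouts give no band, yet they flee acid within seconds across several strains, so my rule would flag capable isolates. Single knockouts also hide redundancy, since all of them escape. The rule must therefore allow gene combinations.

I will request movies of wild type, singles and doubles around a microneedle steadily releasing 100 mM HCl, with tracks normalized to pre-insertion counts. Responders should mostly vanish in about ten seconds. I will train on those movies, labeling a genotype defective only when it stays while wild type leaves.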